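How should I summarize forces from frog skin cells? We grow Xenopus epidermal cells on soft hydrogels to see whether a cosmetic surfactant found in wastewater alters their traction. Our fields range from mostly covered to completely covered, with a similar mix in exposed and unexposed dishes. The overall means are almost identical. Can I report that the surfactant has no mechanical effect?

**Accepted answer:** Not yet, because averaging could be cancelling opposite effects. Unexposed epithelia can pull severalfold less once sealed. If exposed cells remain at a middle level, the effect reverses at closure. That pattern has little testing behind it, so check it in your frog cells.

Cross exposure with roughly 80% and complete coverage, keeping timing equal and nearly sealed fields out of the sealed group. For each independent experiment, subtract the open-state ln(exposed/unexposed traction) from the sealed-state value. Report the mean difference with its confidence interval, and plot both groups' absolute traction against coverage to show which one shifts.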